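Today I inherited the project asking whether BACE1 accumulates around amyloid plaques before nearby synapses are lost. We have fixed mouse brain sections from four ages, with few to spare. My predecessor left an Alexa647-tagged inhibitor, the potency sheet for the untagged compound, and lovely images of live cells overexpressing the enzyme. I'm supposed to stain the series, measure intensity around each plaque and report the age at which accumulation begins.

An onset age depends on dim sections really containing little enzyme. I can't assume that yet. The potency sheet describes a different molecule, because a dye this large is part of the ligand, and conjugates of one inhibitor can differ a hundredfold. A weak probe can light up live overexpressing cells and miss endogenous enzyme after fixation. I would then report late accumulation, or none.

Before touching the series, I'll have the Alexa488 version made and assay both conjugates beside the parent, with probe-only wells. Sulfonated rhodamines are a starting bet based on little evidence, so I'll also confirm binding by fluorescence correlation spectroscopy. I want occupancy, c/(c + Kd), near one at a free probe concentration c of 100 nM.

Next I'll try spare fixed sections at 100 to 300 nM, starting with 15 minutes at room temperature, beside unfixed tissue. Signal must disappear in knockout tissue and after preincubation with 2 µM unlabeled inhibitor. Unstained sections will show me the green background at each age. Only then will I measure around plaques.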